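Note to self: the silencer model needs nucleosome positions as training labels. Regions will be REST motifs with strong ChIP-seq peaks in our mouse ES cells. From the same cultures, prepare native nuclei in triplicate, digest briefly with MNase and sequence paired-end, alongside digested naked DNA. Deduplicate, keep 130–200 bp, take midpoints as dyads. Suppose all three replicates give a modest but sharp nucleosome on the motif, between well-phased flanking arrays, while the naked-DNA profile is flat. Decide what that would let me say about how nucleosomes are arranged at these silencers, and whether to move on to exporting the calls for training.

A flat naked-DNA profile makes MNase sequence preference an unlikely source of the central peak. Deduplication and three agreeing replicates argue against amplification accidents, and using the same cultures limits any mismatch with the ChIP-seq. So I would believe that something reproducibly protects the motif. What I need for a dyad label is evidence that the something contains histones.

At a strong peak, the motif probably spends much of its time bound by REST, with SIN3 and CoREST complexes attached and nucleosomes lined up on either side. Through gentle lysis and washing, much of that assembly may stay put. MNase arrives, cuts the exposed DNA beside it, and is stopped before trimming far inward. The resulting piece could easily be 130–200 bp long, though findings on whether bound factors leave pieces this size vary from lab to lab. Then the proteins are stripped away, and with them any record of what protected it. The fragment passes my size filter and its midpoint becomes a dyad, identically in every replicate.

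A motif-anchored complex would explain both the sharp centre and the flanking phasing. However, a fragile nucleosome could also survive brief digestion, or a minority of alleles could carry a nucleosome while REST is absent. Heavier digestion would not settle this, since both a fragile nucleosome and a REST complex might disappear. Nor would modest height make the error harmless: the model could learn to place a nucleosome on precisely the sequence that excludes one.

I could therefore say that these sites have phased flanking arrays around a protected particle of unknown identity. To identify it, I would run H3 immunoprecipitation on the same kind of brief digest and sequence it with its input, comparing recovery of central fragments with that of flanking nucleosomes of similar length. Comparable recovery would support keeping the central calls as partially occupied nucleosomes. Strong depletion would make me remove them, and an intermediate result would make me mask those positions as unknown.

The export waits for that H3 comparison.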